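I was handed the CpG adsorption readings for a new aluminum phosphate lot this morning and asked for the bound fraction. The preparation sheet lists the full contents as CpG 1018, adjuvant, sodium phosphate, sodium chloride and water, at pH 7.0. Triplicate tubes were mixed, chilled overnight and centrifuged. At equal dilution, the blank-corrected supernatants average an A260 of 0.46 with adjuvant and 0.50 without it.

Could anything else have taken the CpG? With 0.05% LDAO, I would suspect unseen precipitation before believing in binding to a negative surface, even in neutral saline, and I would distrust the control too. Results on that differ among labs, so I would check aluminum-free tubes with and without the detergent.

But this sheet shows no detergent, and no antigen stock to bring any in. The ordinary calculation stands: 1 − 0.46/0.50 = 0.08. I will report 8% bound with its replicate error, which fits the weak binding I expect.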